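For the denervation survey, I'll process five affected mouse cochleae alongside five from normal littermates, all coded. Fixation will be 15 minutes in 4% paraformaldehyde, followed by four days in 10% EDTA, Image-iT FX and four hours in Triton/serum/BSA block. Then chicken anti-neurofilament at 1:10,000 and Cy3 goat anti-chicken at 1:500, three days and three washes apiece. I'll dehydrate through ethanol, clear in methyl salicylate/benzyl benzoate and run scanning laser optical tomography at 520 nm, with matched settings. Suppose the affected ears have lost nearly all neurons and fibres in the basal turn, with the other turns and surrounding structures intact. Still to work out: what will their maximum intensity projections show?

A maximum intensity projection keeps the brightest value along each ray. In a normal cleared cochlea, neurofilament labelling should therefore show the modiolar nerve, the spiral ganglion and the radial fibres as a bright helix.

Autofluorescence could conceal a loss if the remaining tissue were nearly as bright as labelled nerve. Decalcified bone and soft tissue do fluoresce at 520 nm, but brief fixation limits this, blocking reduces nonspecific binding, and dense Cy3-labelled bundles should stand well above the background. Poor antibody penetration could instead mimic loss, but decalcification, detergent and three-day incubations are reasonable for a mouse cochlea. Any shortfall should affect the deep modiolus in both groups, rather than selectively erase the affected basal turns. Finally, surviving turns can overlap the empty region in some views, but a whole turn is too large to stay hidden as the projection is rotated.

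The affected ears should show a shortened bright spiral, with normal middle and apical labelling but almost no basal ganglion or radial fibre signal. The basal turn should remain as a faint autofluorescent outline, perhaps with a few surviving fibres. Axons from the upper turns will still run through the base in a somewhat thinner central trunk, while littermates will show continuous innervation from base to apex.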